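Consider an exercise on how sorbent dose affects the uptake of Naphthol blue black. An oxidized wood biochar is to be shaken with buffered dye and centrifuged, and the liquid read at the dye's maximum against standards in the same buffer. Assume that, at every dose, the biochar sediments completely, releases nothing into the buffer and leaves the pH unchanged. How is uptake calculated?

Single-wavelength readings become unreliable when a sorbent changes the liquid in which the dye is measured. Harshly oxidized biochars can do this, adding brown color or displacing the dye's band.

Here nothing enters the buffer, no particles remain, and the pH holds steady. The remaining dye is therefore in the same medium as the standards and follows their calibration. Read the final concentration, cf, from the standard curve, and report adsorption at each dose as 100 × (ci − cf)/ci, where ci is the initial concentration.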